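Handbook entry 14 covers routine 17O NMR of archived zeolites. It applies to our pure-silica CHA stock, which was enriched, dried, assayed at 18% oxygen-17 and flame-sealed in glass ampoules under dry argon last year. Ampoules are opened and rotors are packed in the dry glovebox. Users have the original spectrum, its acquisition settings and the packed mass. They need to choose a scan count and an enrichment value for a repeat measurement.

Pure-silica zeolites can lose an oxygen label through contact with liquid water, even at room temperature. This stock has remained sealed and dry since its assay, so the usual procedure applies.

1. Use the recorded 18% enrichment, because there has been no water to exchange with.
2. Pack the original mass and cap the rotor inside the glovebox, so that the sample stays dry and comparable.
3. Reuse the original settings and scan count, because the signal per milligram should be unchanged.
4. Process the spectrum normally, since no correction for label loss is needed.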